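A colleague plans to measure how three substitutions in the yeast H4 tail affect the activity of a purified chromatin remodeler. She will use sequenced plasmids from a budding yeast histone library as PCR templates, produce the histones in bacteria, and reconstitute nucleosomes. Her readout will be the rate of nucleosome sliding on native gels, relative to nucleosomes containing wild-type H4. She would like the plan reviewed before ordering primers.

The plan is sound. I considered whether the source of the alleles calls for extra yeast genetics, since some H3/H4 library mutants change their growth or drug sensitivity when the allele is moved to a plasmid in a different host. Neither form has been shown to be the more reliable. A project resting on such a phenotype should confirm it in new haploid integrants, with a matched control and a segregation test.

Here, however, the plasmids serve solely as templates of known sequence. Every measurement is made on purified components, and the argument makes no use of how any yeast strain grows. Putting these alleles into a yeast chromosome would tell her nothing more about the proteins in her reactions.

The usual controls are sufficient. She should sequence the expression clones to catch PCR errors, check that the purified histones are intact, and confirm comparable nucleosome assembly. Mutant and wild-type time courses should share one remodeler preparation and the same ATP concentration.

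I recommend that she order the primers and proceed as written.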